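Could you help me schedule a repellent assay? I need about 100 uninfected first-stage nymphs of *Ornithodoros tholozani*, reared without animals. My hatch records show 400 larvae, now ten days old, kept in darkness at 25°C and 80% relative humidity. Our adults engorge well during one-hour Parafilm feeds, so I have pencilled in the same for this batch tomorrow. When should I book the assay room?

Your ticks are still larvae, and your feeding records come from adults. Larvae of this species seem too small to attach to Parafilm, so tomorrow's session could leave you with hardly any nymphs. Plan around feeding them by overnight immersion.

Wait four days, until they enter the age range of 14–32 days. Obtain heparinized bovine blood, no more than a week old and PCR-negative for *Borrelia*. Set up a few conical tubes, each with five larvae directly in 100 µL, and hold them at 35°C overnight. Note the hours, because no optimum is established. Give three phosphate-buffered saline washes, dry the larvae on tissue, and return the engorged ones to your incubator in individual ventilated tubes. Retry unfed ones after a week.

Scale up once nymphs emerge, using a later hatch if these have passed 32 days. Divide 100 by your pilot's nymphs per larva exposed to estimate the larvae needed, and book the room from its moulting dates. Report the feeding method with your repellent results, since its effects on later behaviour are unknown.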